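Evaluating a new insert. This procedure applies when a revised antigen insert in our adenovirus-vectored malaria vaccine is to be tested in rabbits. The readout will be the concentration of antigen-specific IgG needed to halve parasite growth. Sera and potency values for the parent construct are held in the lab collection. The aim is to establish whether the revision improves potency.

1. Immunize a fresh parent-construct group, on its original regimen, within the same study. Cohorts receiving one vaccine can differ two- to threefold in potency, even when stored sera are retested. With so little evidence, larger shifts aren't excluded.
2. Randomize one rabbit batch among parent, revision and negative control, with matching bleed intervals, so that the groups are comparable.
3. Assay everyone together. Include collection sera separately, because their job is to check the assay.
4. Judge the revision only against the fresh parent group, reporting the potency ratio with its confidence interval.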